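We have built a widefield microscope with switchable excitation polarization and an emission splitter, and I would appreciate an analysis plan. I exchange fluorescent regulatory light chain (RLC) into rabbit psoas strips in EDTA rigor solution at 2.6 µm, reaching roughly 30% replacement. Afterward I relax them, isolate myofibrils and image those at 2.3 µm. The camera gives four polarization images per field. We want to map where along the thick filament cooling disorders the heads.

Build your model around the 2.6 µm exchange length, because that is when the label was distributed. At your imaging length, essentially all the heads lie within overlap, which makes uniform labeling look reasonable. But subunits introduced in rigor tend to lodge outside overlap, and shortening afterward does not erase that pattern. Accessibility seems to count for more than any release of RLC from strained heads. That mechanism is inferred, and labs have obtained mixed results, so measure the pattern in your myofibrils.

1. Locate the original overlap boundary by subtracting thin-filament length from half the sarcomere length. This gives 1.3 − 1.1 = 0.2 µm from the M-line. Much of the P-zone was exposed, so expect more label there than in the C- and D-zones.
2. Register and calibrate the camera channels, and measure their point spread function (PSF) with beads. If its width is around 470 nm, the two P-zones will merge, and you may see no dark central stripe.
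3. Fit total intensity using a PSF-convolved filament with an independent density, ρ, in each zone. Set nonspecific binding initially to 10%.
4. Fit a uniform filament too. Its tips will also fade through blur, so only a central excess beyond that prediction supports enrichment.
5. At each temperature, derive P2 = (3⟨cos²θ⟩ − 1)/2 from the four images, where θ is the angle between probe and filament. This intensity-normalized quantity is your structural readout.
6. Recover zonal values from observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ standing for convolution.
7. Run that fit with both sets of densities to verify that P2 changes little. Compare its sarcomere average with whole-fiber measurements under matching conditions.

Plot each zone's P2 against temperature to see where cooling acts.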